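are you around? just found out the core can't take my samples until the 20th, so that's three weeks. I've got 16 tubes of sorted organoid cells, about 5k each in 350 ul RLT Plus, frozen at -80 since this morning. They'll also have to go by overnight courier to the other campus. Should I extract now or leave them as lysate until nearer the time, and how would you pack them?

Leave them as lysate. RNA keeps for months in RLT Plus at -80, so three weeks is fine, and safer than storing a few nanograms in water. If the core will extract, send the tubes as they are.

If they need RNA, extract a few days before shipping with RNeasy Plus Micro. Thaw at 37°C just until the salts dissolve, vortex well, and elute in 14 µl into low-bind tubes. Do all 16 together, or in two batches with conditions balanced. Set aside 2 µl for a Bioanalyzer Pico or high-sensitivity TapeStation, since NanoDrop won't be reliable at this yield, and freeze the rest at -80.

Packing is the same either way. Put the tubes in a prechilled, taped cryobox inside a sealed bag with absorbent, and bury it in about 5 kg of dry ice in a thick polystyrene shipper with a cardboard outer, enough to cover a day's delay. The package must vent and needs a UN1845 dry ice label with the weight. Ship Monday to Wednesday, and email the sample sheet and tracking number to a named recipient.

Ask now whether they can hold the box in their freezer, so that it can arrive ahead of your slot.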